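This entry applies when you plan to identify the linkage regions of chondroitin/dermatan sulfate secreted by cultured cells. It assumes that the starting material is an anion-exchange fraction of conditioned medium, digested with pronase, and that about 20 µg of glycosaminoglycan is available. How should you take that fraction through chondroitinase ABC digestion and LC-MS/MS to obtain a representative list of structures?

Most people would digest overnight and search for hexasaccharides. However, co-purified nucleic acids can inhibit the lyase, leaving mainly octasaccharides that this search misses. The shift is known from rat insulinoma cultures, so guard against it with other cells too.

1. Degrade the nucleic acids with 20 mU benzonase for 2 hours at 37 °C in 50 mM Tris-HCl, pH 8.0, 1 mM CaCl2 and 2 mM MgCl2.

2. Heat-inactivate, then pellet debris at 500 × g for 2 minutes.

3. Wash the supernatant with water three times on a 10 kDa filter (5000 × g, 5 minutes each). Heating and washing may both contribute to the benefit. Try a smaller cutoff if short chains matter, since they could be lost.

4. Digest with the lyase, then search for six to fourteen sugars with sulfated and sialylated variants, because longer remnants can outlast cleanup.

5. Total the intensity by size to judge digestion. If it remains poor, test more or fresh lyase against a standard and check for hyaluronan, a possible competitor.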